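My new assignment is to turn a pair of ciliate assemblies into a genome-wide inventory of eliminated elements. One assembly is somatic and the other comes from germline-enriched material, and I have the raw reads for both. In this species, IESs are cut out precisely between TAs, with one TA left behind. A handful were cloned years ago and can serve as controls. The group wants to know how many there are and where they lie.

I should think about what a failed candidate means before I throw any away. An exact-junction filter asks whether one deletion explains one gap. Two almost touching IESs also produce one gap, since the few bases between them give the aligner no foothold. A cut across both takes out DNA that the soma keeps, so a real pair will usually look like a bad call.

First, I will still realign every insertion, allow for all equivalent gap positions, and accept those explained by a single TA-bounded deletion. The remainder stay on file.

Second, I want evidence that does not depend on the germline assembly, so I will scan the somatic genome for surplus read-alignment ends. If I don't demand TA, finding it at almost every site tells me the scan works.

Third, I will cross the two lists and fetch a rejected insertion, or build a local assembly, for each site that only the reads support.

Fourth comes the step that rescues the pairs. For all unresolved candidates, I will take any two nearby somatic TAs with the bases between them and search for that motif within the germline segment. The spacer can be one base long, and my ceiling is the spacing at which the aligner dependably separates gaps.

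Fifth, a split counts as two IESs only when each is TA-bounded and at least as long as my smallest trusted element. Their combined length must equal the net insertion, and the double deletion must match the soma perfectly. Competing splits get flagged.

Sixth, short AT-rich matches arise easily and this procedure has no benchmark. I will check reads spanning the spacer and outer junctions, then amplify and sequence a selection of discordant sites from new DNA.

The cloned controls will estimate sensitivity, though I could recover them all while missing every pair. Nested elements are a separate job requiring intermediates or a line retaining the outer IES.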